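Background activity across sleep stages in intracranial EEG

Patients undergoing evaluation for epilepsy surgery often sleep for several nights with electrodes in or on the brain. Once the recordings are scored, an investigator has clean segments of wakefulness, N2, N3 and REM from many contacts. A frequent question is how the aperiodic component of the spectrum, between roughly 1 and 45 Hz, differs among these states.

Build the comparison around knee frequency, the point where the spectrum bends downward. In the model log10 P(f) = b − log10(k + f^χ), b is the offset, χ is the exponent, and the knee lies at k^(1/χ).

Expect χ to be nearly the same in N2, N3 and REM, though higher in wakefulness. The knee is highest in wakefulness and much lower in N3 than in N2 or REM. Straight lines are steepest in N3 over the broad band, and often in REM over 30–45 Hz, but χ follows neither ranking. Lowering the knee steepens a line simply by placing more of the range on the descent.

1. Size the study for knee frequency. Regional N3 contrasts approach two standard deviations, whereas REM versus N2 is about half that and uncertain. Allow for smaller patient-level effects, and set an equivalence margin for χ beforehand.
2. Compute Welch spectra with 15-second windows and look for a bend on log-log axes. Fit both the knee model and the fixed model (k = 0), allowing up to eight peaks, 1–12 Hz wide.
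3. Within each stage, calculate BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, and p is three per peak plus two for the fixed model or three for the knee model. Expect the knee model to score a few points lower. R² cannot decide, because false peaks absorb the bend.
4. Flag knees outside the fitted range, and report the knee alongside both exponents. A rising fixed exponent with a falling knee and level χ indicates a knee shift, and does not establish altered excitation-inhibition balance.
5. Fit a line from 1 Hz to the knee, since the assumed plateau may itself tilt with stage.

The evidence for these patterns is exploratory, so let your equivalence test judge whether the exponents match. Do not extend them to scalp EEG.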